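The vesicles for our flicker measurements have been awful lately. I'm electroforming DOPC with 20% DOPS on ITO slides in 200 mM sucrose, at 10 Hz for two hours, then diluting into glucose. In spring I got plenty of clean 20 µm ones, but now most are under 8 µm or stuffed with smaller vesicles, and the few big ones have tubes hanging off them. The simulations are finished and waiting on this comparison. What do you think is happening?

My best bet is degraded lipid, especially DOPS, if you're still using spring's stocks. In order, I'd suspect:

1. Oxidised or hydrolysed lipids are swelling poorly. Use fresh ampoules and chloroform.
2. The ITO has deteriorated with reuse. Replace the slides and measure the voltage at the chamber.
3. The film is too thick or damp, from concentrated stock or humidity. Spread about 10 µL at 1 mg/mL per slide and vacuum dry for two hours.

Cross old and fresh lipid with old and new slides, inspecting before dilution. Tubes appearing only afterwards suggest osmotic mismatch or shear, so keep the glucose only about 5% hyperosmotic and use cut tips.

If all four fail, try PVA-assisted swelling, checking against pure DOPC because residual polymer can alter mechanics.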